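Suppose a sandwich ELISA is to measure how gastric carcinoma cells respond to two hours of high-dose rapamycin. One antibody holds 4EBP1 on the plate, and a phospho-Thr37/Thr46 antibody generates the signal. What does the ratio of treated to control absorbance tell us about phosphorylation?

The detecting antibody binds both singly (S) and doubly (D) phosphorylated 4EBP1, so signal = aS + bD, with a and b the detection efficiencies. In MKN45 gastric carcinoma cells, high-dose rapamycin raises S and lowers D. One sum cannot determine both changes, but the peptides differ by 80 Da, so mass separates them. Isotope partners share capture and ionisation efficiencies, which cancel in a ratio. Therefore mix heavy-labelled treated and light control lysates equally, digest, capture with that antibody, and read each form's heavy/light ratio by mass spectrometry. Judge the response alongside 4EBP1 pSer65/pThr70 and phospho-RPS6.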